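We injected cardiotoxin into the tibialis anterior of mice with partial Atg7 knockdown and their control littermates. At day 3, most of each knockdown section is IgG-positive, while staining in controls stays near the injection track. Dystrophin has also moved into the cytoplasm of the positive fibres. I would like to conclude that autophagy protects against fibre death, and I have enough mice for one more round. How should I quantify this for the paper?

Hold that conclusion until you know what happens to the fibres outside the infiltrated lesion. When autophagy is attenuated, fibres across most of a section can take up IgG and internalise dystrophin yet apparently survive. Neither signal proves death, and nNOS has the same weakness.

1. Spend the remaining mice on a harvest near day 6 and on uninjured controls of both genotypes.
2. Acquire whole-section images of IgG, a nuclear stain and laminin. Add H&E and embryonic myosin on adjacent cuts. Use non-mouse primaries, and repeat the dystrophin stain if yours was a mouse antibody, because endogenous IgG could mimic internalisation.
3. Calibrate positivity and fibre size within each genotype. Knockdown fibres may start out smaller and should not look necrotic merely for that reason.
4. Have a blinded colleague make the crucial distinction. IgG-positive fibres of normal size and shape, with peripheral nuclei and no surrounding infiltrate, are **leaky**. Those enclosed or invaded by infiltrate, typically small or irregular, are **necrotic**. Record normal negative, regenerating and ambiguous fibres separately.
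5. Plot two values per mouse: 100 × necrotic / total fibres, and 100 × leaky / total fibres.
6. Add lesion area and necrotic fibre density inside the lesion. Your knockdowns may still have more necrotic fibres there, through either greater death or delayed clearance.
7. Test fate in the matching territory at day 6. Recovery should leave full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the sarcolemma, possibly fainter than normal. Death should leave small, centrally nucleated replacements expressing embryonic myosin. Loss of IgG is not enough to decide.

This pattern has thin support from a single Atg16L1 hypomorphic line, and its mechanism is unknown, so treat it as something to test in your knockdown. In the paper, describe any survival as inferred, since each time point uses different mice.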